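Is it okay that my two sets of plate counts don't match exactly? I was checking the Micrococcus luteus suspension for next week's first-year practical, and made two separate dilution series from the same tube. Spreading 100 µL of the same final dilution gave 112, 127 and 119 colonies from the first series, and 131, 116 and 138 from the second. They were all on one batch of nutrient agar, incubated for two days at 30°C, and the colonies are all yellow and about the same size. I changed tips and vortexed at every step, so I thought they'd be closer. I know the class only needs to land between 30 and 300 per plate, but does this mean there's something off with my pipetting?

Yes, that's fine, and nothing in those counts suggests a problem with your pipetting. Your two series average about 119 and 128 colonies, a difference of roughly 7%, which is good agreement for independently made dilutions.

Even perfect pipetting wouldn't give matching plates, because each 100 µL sample happens to catch a slightly different number of cells. The standard deviation from that chance alone is about the square root of the count, so with an overall mean of 124 you would expect a scatter of about 11 colonies, and roughly 95% of plates should fall between 102 and 146. All six of yours do. Their actual standard deviation is about 10, and the gap of nine between the two averages is also well within ordinary sampling variation. Changing tips and vortexing prevent extra error, but can't remove that underlying randomness.

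The uniform yellow colonies are also just what you'd expect from M. luteus after two days at 30°C. You can pool all six plates, which gives about 1,240 CFU per mL in the final dilution. Multiply that by your total dilution factor for the concentration of the original suspension, and quote it to two significant figures.

For the practical, use the same dilution and plating volume. Students could get half or double your count and still land between 30 and 300, so you have a comfortable margin. You might also keep these six numbers to show the class, since some of them will wonder the same thing about their own plates.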